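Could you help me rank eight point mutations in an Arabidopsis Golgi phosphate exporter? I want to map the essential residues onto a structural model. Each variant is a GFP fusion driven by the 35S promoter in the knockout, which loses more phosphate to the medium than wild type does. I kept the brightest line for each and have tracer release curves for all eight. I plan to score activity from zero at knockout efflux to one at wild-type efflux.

Rebuild the variants under the gene's own promoter before ranking them, because your scale could give a fully active protein a zero. Strong overexpression can raise efflux as much as deletion does, probably because a little transporter reaches the plasma membrane and releases phosphate directly. Rescued growth and mostly Golgi fluorescence do not exclude this.

1. Obtain at least two native-promoter lines for each variant and for the unmutated fusion. Confirm near-wild-type transcript levels, since no safe upper limit is known.
2. Assay them with wild type and the knockout, calculating efflux as medium counts / (medium counts + tissue counts).
3. Check that the unmutated fusion restores normal efflux, then apply your scale to these lines only.
4. Before mapping a failed variant, confirm that its protein accumulates in the Golgi.

Keep the 35S plants as a separate gain-of-function experiment. The surface explanation is indirect, so check them for unchanged sulfate release and faint GFP along a stained cell outline.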